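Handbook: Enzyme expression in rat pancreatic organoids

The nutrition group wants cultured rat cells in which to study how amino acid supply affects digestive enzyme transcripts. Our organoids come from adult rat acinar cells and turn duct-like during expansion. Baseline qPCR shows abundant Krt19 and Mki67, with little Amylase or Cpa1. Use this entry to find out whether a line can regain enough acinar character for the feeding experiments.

The central rule is to confine dexamethasone and picropodophyllin (PPP) to days 0–4. It rests on limited mouse evidence, so verify it across separate rat isolations.

1. Choose early passages, ideally started from acinar clusters and expanded without serum in EGF, R-spondin1, CHIR-99021, CP-673451 and A83-01. Mouse cultures recover better with this history.
2. Prepare a base without EGF, since maintenance medium will not restore acinar identity. Supplement Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, 1 mM N-acetylcysteine, 1 mM nicotinamide, 4 µM CHIR-99021, 5 µM DAPT and 0.25 µM CP-673451. Include JNK-IN-8, IDE1, DMH1 and tofacitinib at 2 µM each. Nicotinamide is especially important.
3. Add 10 µM dexamethasone and 0.2 µM PPP when feeding on days 0 and 2, because both act as initiators.
4. Remove all medium on days 4 and 6 and refeed with base only. Keeping the drugs seems natural, but late dexamethasone depresses Amylase and Cpa1, and late PPP depresses at least Amylase. Harvest on day 8.
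5. Carry base-only and continuously dosed controls, sampling on days 0, 4 and 8. Rank schedules by Amylase and Cpa1, because Krt19 and Mki67 go down with or without withdrawal.
6. Return each drug singly to extra wells for days 4–8 to isolate its late effect. Calculate 2^(ΔCt of add-back − ΔCt of four-day treatment), where ΔCt is target Ct minus reference Ct. Values above one favor withdrawal.
7. Measure Fkbp5, Tsc22d3 and Sgk1 on day 4 to show that the steroid acted. Replace PPP with 1 µM linsitinib in parallel wells to check IGF1R involvement.
8. Before releasing a line, look for grape-like compaction and ceruletide-stimulated amylase secretion, because transcripts alone do not prove function. Expect incomplete recovery, and try other withdrawal days if needed, since the optimum is unknown.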